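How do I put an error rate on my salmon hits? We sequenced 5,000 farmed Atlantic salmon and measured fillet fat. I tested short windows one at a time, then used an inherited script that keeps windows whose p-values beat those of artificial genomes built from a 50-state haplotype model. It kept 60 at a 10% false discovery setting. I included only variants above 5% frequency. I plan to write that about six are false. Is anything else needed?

Six could be an underestimate. Your script appears to use hidden Markov model knockoffs, and these can exceed the false discovery target when paired with marginal p-values. Neither 50 states nor your frequency filter protects you. The likely reason is that a real null window inherits signal from correlated causal variants, while its imperfect copy inherits less and loses too often. Sequential regression knockoffs hold the target better with this score, so I would rerun as follows.

1. Group tightly linked variants and interpret each group as a unit.
2. Work through the variants, regressing each dosage on nearby correlated variants outside its group and on their knockoffs made so far. The fitted values plus permuted residuals form the new knockoff.
3. Produce five sets jointly, which steadies the selection.
4. Give real and knockoff windows the same test, adjusted for ancestry principal components, and convert to −log10(p).
5. Set each window's margin to its best score minus the median of the rest. With R real and K knockoff winners at margins of t or more, find the smallest t where (1 + K)/(5 × max(1, R)) ≤ 0.10. Keep those real winners.

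Then test the generator and score together, because support for this choice comes from simulation and may not carry over to your fish. Correlations between groups should survive replacing one variant with its knockoff. Simulate hundreds of traits with realistic, known effects on your genotypes, run everything, and average the fraction of selected windows lacking a causal variant, scoring empty lists as zero. Try several distance tolerances, as some misses will adjoin true loci. Shuffling fat values cannot reveal the problem because it removes the signal that leaks.

Quote a tenth of your new list only if calibration holds. No general correction factor exists for the old list. If you must keep it, give its simulated error rate, or label 10% as nominal and possibly too low.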